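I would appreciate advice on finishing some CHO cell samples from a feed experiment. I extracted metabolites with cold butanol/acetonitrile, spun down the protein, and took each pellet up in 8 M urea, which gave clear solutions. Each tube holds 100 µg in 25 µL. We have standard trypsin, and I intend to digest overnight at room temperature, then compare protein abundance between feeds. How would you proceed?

Your overnight digest is a sound choice. This extraction calls for a different approach when the protein remains aggregated on silica beads during digestion. In that setting, a room-temperature incubation can give neatly cleaved peptides from too few proteins, and rapid trypsin at 60 °C is preferable. Your protein is already dissolved in urea, so you can follow the usual procedure.

1. Reduce and alkylate with 5 mM TCEP and 20 mM chloroacetamide.
2. Bring each sample to 200 µL with digestion buffer at about pH 8, lowering the urea to 1 M so that the enzyme stays active.
3. Add 2 µg of standard trypsin, which is 1:50, and leave for about 14 hours at room temperature. Avoid high temperatures, because heated urea carbamylates proteins.
4. Acidify with trifluoroacetic acid, desalt, and inject equal amounts.

Review identifications, coverage, replicate agreement and missed cleavages as you normally would, then go on to compare the feeds.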